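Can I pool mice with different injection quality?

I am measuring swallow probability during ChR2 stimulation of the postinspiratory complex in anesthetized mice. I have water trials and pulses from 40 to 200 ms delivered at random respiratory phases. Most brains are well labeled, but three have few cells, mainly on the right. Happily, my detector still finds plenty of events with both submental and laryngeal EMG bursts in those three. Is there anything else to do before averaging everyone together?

Check that those events are swallows. Thin, asymmetric expression can produce an imitation involving both muscles, which would inflate your average.

For every event, take laryngeal peak time minus submental peak time. Your water swallows should give positive values. Also check whether bursts continue past the 40 ms pulses, and regress their duration on pulse duration for each mouse and pattern.

A real swallow has a positive lag, outlasts short pulses and has a slope near zero, although it may be smaller than a water swallow. If both channels burst clearly but the lag is negative, with activity confined to the pulse and lengthening with it, score an atypical mixed response. Keep that separate from swallows, mainly laryngeal activation and no response, and flag ambiguous trials.

Recalculate probability with only real swallows in the numerator, accounting for respiratory phase, and report atypical mice separately. This pattern is only provisionally linked to poor expression, so test all your animals and compare the outcome with blinded counts from each side instead of setting a cell count cutoff.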